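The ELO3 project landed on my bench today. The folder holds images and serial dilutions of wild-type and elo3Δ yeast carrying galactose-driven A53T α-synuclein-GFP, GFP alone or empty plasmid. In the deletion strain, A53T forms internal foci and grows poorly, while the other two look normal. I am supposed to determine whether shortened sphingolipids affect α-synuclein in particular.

Saying yes now could credit α-synuclein with a general handling defect. Losing ELO3 displaces even harmless membrane-anchored GFP and can make it slightly toxic, which soluble GFP cannot show me.

I'll build GFP with Ras2's nine terminal residues at its C terminus, in the same plasmid. In wild type, it must reach the plasma membrane, be harmless and match A53T's abundance. Then I'll count foci at six hours and calculate mutant growth over wild-type growth at three days for each construct. Shared foci count as generic. Only A53T's additional response could be specific.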